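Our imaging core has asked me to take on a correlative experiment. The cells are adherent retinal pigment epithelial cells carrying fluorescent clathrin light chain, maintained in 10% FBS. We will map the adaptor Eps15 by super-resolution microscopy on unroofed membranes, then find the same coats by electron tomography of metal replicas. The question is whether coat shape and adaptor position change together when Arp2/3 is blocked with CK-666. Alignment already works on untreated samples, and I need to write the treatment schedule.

The medium matters most here. At 2–10% serum, CK-666 spares a great deal of branched actin, and I could spend weeks aligning coats that never lost it. Whether serum inactivates the compound or stimulates Arp2/3 is unsettled.

I'll move attached cells into DMEM with 0.1% FBS for about 18 hours. Treatment will be 4 hours at 37°C without added CO₂, in L-15 with 0.1% FBS and 200 µM CK-666, or 4 µL of 100 mM stock per 2 mL. My reference cells get the same media with 0.2% DMSO, because serum withdrawal alone promotes flat lattices. A third set stays in 10% FBS to reveal that shift.

Branches regrow within 30 seconds in warm, drug-free medium with serum, so there can be no previewing cells in growth medium. Coverslips go straight into ice-cold 100 mM PIPES-KOH, pH 6.9, with 1 mM MgCl₂, 1 mM EGTA and 2 µM phalloidin. I'll sonicate for one second and fix at once in 2% glutaraldehyde, having checked that our labeling tolerates it.

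Support for the regimen is qualitative, so my first measurement in every group's tomograms will be the fraction of coats touching branched actin. An altered cell edge cannot answer that. Unbranched filaments may stay, but networks should persist in controls and be absent from most treated coats. Otherwise a null result is inconclusive.

Then I'll map Eps15, count flat, domed and spherical coats, and measure areas, expecting more and larger flat ones. Fluorescence in intact cells should confirm the enlargement. For recovery, both drug and vehicle samples go into warm L-15 with 10% FBS, with unroofing every 30 seconds.

If cells lift off, I'll skip overnight starvation and try 100 µM for 4 hours in 0.1% FBS. If serum proves indispensable, I'll keep it and call the inhibition partial. My conclusions will cover only the attached membrane.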